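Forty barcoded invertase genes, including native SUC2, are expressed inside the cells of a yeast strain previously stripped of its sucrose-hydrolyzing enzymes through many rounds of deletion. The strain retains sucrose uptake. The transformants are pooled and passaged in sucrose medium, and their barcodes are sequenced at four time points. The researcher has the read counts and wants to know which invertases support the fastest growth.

Most people would first rank the genes by the slope of ln(candidate reads/SUC2 reads) against time.

1. Why might that mislead?

The slope gives only a difference in growth rate between cells sharing one background. If an inherited defect limits them all, every sufficient invertase scores near zero, whatever its activity. Deeper sequencing cannot expose a handicap common to the whole pool.

2. Which experiment would expose it?

Grow separate sucrose cultures of the unedited progenitor, the SUC2 transformant and a vector-only transformant. Estimate absolute rates from ln(OD) versus time in exponential phase, and express the SUC2 rate as a fraction of the progenitor's. A small fraction, together with tightly grouped barcode scores, suggests a shared limit. Plasmid cost, expression and sucrose uptake can also lower this fraction, so it does not identify the cause.

3. What should follow a large unexplained shortfall?

Introduce just the required deletions into a vigorous parent with Cas9, clear the guide plasmids, and repeat those three cultures. Once rescue is satisfactory, compete all forty genes afresh. For persistent ties, lysate assays distinguish similar enzymes from growth that is insensitive to them.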